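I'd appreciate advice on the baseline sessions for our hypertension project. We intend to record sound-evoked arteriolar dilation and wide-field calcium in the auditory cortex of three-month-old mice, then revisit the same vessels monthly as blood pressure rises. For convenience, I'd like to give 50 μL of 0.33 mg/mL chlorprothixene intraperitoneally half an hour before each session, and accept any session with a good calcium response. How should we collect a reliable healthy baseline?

Settle the imaging state before collecting any baselines. At that dose, chlorprothixene can severely diminish sound-evoked dilation while wide-field calcium barely changes. Your acceptance rule could pass sessions with very little vascular response, leaving you almost no room to detect a later decline.

1. Habituate a few pilot mice to head fixation, and choose arterioles you can find again from their branching pattern.
2. Image those vessels on separate days awake, under chlorprothixene and under 1% isoflurane, using identical sounds. If you would ever give the sedative before isoflurane, add that combination, since its effect on dilation is unsettled.
3. Record resting diameter, D0, and calculate dilation as 100 × (D − D0)/D0, where D is the diameter after sound onset. Do this however good the calcium looks.
4. Prefer awake imaging, because you want normal coupling as your reference. Track running, which also affects the vessels.
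5. If awake sessions are impractical, keep chlorprothixene only if it preserves dilation. If it alone blunts dilation, use about 1% isoflurane. Expect larger, later and more widespread dilation than awake, and avoid going above about 1.5%, which tends to blunt it. If only the combination fails, first drop the sedative. If both drugs fail separately, pilot another regimen.
6. Hold the chosen regimen constant at every visit.

Is changing the regimen certain to give you a sound baseline? No. The case against chlorprothixene comes from example recordings, with no dependable figure for the loss, and results vary among labs. Nor are these drug effects established in hypertensive or ageing mice. Isoflurane also changes neuronal responses, so even a strong dilation under it cannot be called normal coupling.

Run the pilot now, and collect both the baselines and the follow-ups awake if your mice tolerate it.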